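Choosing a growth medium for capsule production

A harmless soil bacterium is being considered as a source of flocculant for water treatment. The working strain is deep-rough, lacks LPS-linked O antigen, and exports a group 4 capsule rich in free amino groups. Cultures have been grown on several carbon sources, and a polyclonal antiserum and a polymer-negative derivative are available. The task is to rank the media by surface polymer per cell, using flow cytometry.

Fix each culture before its first wash. Collect the cells with one gentle spin, suspend them at 2 × 10^7 per mL in PBS containing 0.5% formalin, and mix overnight at room temperature. Then wash and label them. Live cells can stain so faintly and unevenly that a ranking may reflect handling more than medium. Formaldehyde is thought to secure the loose polymer through its amino groups. Since the benefit may differ between polymers, first confirm on divided cultures that fixation gives brighter, steadier staining while the negative derivative remains unstained.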